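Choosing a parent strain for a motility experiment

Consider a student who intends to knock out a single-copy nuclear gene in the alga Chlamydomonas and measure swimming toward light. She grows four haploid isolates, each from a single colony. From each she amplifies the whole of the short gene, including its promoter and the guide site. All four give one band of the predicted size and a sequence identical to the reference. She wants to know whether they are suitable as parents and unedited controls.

These isolates can be accepted as wild type at this gene. Whether a clean sequence is sufficient depends on whether another copy could have gone unread.

In a diploid, one chromosome may carry a deletion that removes a primer site. The other chromosome supplies a normal product, and the carrier passes inspection. Such a stock can later yield mutant controls, which is why diploid founders need evidence of two intact copies.

The student's cells are haploid, and each culture descends from one colony. The copy she sequenced is the only copy. Loss of a primer site would have abolished the band, and a deletion between the primers would have altered the product. Since every isolate gave the complete expected sequence, a dosage assay or a cross to reveal carriers has nothing to find.

The work proceeds in the ordinary way.

1. Choose one isolate that grows and swims normally, and preserve a stock of it.

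2. Design the guide from the sequence just obtained, and check for close matches elsewhere in the genome.

3. Edit one portion of the culture, and take another through the same handling without the guide.

4. Isolate single colonies, then amplify and sequence the target. In a pure haploid clone, one disrupted sequence establishes the genotype.

5. Retain several independently edited clones, so that an unrelated mutation in one is not mistaken for the effect of the knockout.

6. Compare them with the control at matched cell density, illumination and time of day. Where practical, restore the gene and check that normal behavior returns.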